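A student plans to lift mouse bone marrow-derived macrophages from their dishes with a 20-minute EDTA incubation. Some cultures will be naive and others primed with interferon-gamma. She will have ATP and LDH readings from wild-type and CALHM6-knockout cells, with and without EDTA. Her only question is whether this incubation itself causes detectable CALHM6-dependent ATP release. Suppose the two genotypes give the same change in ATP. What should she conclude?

**1. When does a negative chelation result mislead, and does it here?**

It misleads when taken to mean that CALHM6 has no role in ATP release. Brief calcium removal triggers CALHM1-dependent release but reveals none for mouse CALHM6, even after priming has induced the protein. Yet unprimed macrophages do release ATP in a CALHM6-dependent way over three hours in calcium-containing medium with poly(I:C), LPS and 1 mM ARL 67156, an inhibitor of ATP breakdown.

This student, however, is asking about the EDTA incubation itself. Chelation is the very condition of interest, so it is the right test. Three hours of immune stimulation would say nothing about her lifting step.

**2. How should she make the comparison?**

She should plate equal numbers of each genotype, keeping naive and primed cultures separate. Matched wells receive either her EDTA solution or calcium-containing buffer for 20 minutes, with identical handling. She then collects the liquid, spins out detached cells and measures ATP by luciferase. Standards belong in the matching solutions, because EDTA binds the magnesium that luciferase needs, and they should confirm that she can detect nanomolar ATP.

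For each priming state, she calculates:

(wild type with EDTA − wild type without) − (knockout with EDTA − knockout without).

Finally, she compares LDH, since unequal lysis could distort the difference. Matching LDH excludes only gross inequality.

**3. What can she report if the difference is indistinguishable from zero?**

She can report that her 20-minute EDTA step causes no detectable CALHM6-dependent ATP release in naive or primed cells. This is the expected outcome. Why calcium removal fails to trigger such release is not established, but her conclusion holds whatever the cause. She should accept the negative result, word it as a statement about that incubation, and go ahead with lifting the cells as planned.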